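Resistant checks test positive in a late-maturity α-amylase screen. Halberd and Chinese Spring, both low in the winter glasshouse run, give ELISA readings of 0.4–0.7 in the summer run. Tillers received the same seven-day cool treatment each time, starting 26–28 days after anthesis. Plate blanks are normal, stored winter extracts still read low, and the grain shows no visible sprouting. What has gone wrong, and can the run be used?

My best bet is real LMA, with nothing wrong in the assay. Halberd and Chinese Spring are tall wheats whose resistance comes from the LMA-1 gene on chromosome 7B. They stay low without cooling, but warm growth followed by a cool shock can turn them positive, possibly because the temperature drop is bigger. This may not hold in every glasshouse, so compare your temperature logs and test cooled against uncooled tillers.

Don't set the cutoff from these two, as susceptible lines would pass. The run is usable provisionally if it included checks that normally resist a shock, such as Hartog and Janz, and they stayed low while susceptible checks read high. Otherwise, repeat it.

Also exclude incipient germination, which produces the same high-pI α-amylase before sprouting shows. Cut about 20 retained grains per check crosswise and assay the halves separately, alongside a known LMA line. Enzyme concentrated at the embryo end points to germination, whereas LMA is spread more evenly. If it is germination, water at the base, prevent dripping and harvest promptly. If both halves are high, confirm the seed lots. If both are low, check for contamination using a cleaned mill and new buffer.

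For the repeat, check degree-days from anthesis and that the grain is at soft dough and still greenish before transfer. Include Hartog, Janz and susceptible checks, with uncooled tillers of every check. Base the cutoff on cooled Hartog and Janz, provided they stay near their uncooled values and clearly below the susceptible checks.

Summer shocks can also reorder lines. Before discarding any that fail only in summer, retest in winter, or unshocked in a cabinet at 22–23 °C days and 15 °C nights.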